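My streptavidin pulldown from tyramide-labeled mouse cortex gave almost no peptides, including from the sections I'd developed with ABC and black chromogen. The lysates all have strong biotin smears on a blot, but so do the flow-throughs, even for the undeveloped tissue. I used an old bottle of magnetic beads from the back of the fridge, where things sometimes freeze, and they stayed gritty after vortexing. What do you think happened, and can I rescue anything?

Your beads were most likely ruined by freezing. Persistent grit suggests irreversible aggregation, and failure with undeveloped tissue argues against the ABC or chromogen. Your labeled protein should still be in the flow-throughs, so keep them all.

1. Test the beads first. Incubate a small aliquot of flow-through with fresh beads and another with the old ones. Wash, boil in SDS sample buffer with 2 mM biotin, and blot the eluates and unbound fractions. Capture by fresh beads alone settles it.
2. If both fail, suspect excess SDS or leftover biotin-tyramide. Dilute to 0.1 to 0.2% SDS with buffer containing 1% Triton X-100. If that fails, remove free label by methanol-chloroform precipitation, redissolve in hot SDS and dilute again.
3. If capture is only partial, titrate up the beads until the unbound smear stops fading.

For the rescue, start with about 100 µL of fresh slurry per milligram of protein and rotate overnight at 4 °C. Include the developed samples, since their smears show that labeled protein was extracted, but process them separately. If only those bind poorly, reheat them in SDS to denature residual avidin before diluting.

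Check a tenth of the beads by blot before digesting. If they are loaded but peptides remain scarce, replace the trypsin and check your cleanup. Store the new bottle away from the fridge's back wall.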